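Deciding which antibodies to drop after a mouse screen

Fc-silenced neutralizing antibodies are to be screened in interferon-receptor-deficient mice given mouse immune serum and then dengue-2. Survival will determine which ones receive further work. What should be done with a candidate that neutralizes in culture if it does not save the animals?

Do not discard it yet. In this model, some antibodies that fail against one mouse serum protect against a human serum.

Titrate your serum and two or three human immune sera on K562 cells. Test the candidate at 1,000 ng/mL beside strong and nonbinding controls, at each peak enhancing dilution and threefold either side. Infection below about half the serum-only level is a tentative pass. Rank by both suppression and neutralization.

Demote a candidate that fails throughout while the strong control passes. Keep one that passes anywhere the nonbinding control fails, and put split results in reserve.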